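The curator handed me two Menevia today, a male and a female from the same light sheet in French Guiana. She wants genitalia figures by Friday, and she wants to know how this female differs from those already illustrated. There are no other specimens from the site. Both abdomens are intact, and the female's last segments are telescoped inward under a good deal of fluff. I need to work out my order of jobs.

My instinct is to tidy her up and pull the tip out, but what would that remove? She may have mated, and she could have loose male setae tucked into pouches next to the papillae anales. Extension might spill most of them, and I would rinse them away as fluff.

So the picture I cannot retake comes before any cleaning. Once she is macerated, I will stack dorsal and ventral views under water with the tip retracted, lifting only scales that block the view. I will note how full each side is, using her left and right.

The male should go ahead of her, with his own dish and tools, so I know what his shed setae look like.

Then I can stroke her segments out slowly, vial each side's spill and shoot matching views. I will compare the setae with his and hers, and look for sockets in the pouches. Cleaning, staining and final figures come last, with everything kept in glycerol.

This worry traces to one specimen, so my images may show no change. If they differ, the curator gets both.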